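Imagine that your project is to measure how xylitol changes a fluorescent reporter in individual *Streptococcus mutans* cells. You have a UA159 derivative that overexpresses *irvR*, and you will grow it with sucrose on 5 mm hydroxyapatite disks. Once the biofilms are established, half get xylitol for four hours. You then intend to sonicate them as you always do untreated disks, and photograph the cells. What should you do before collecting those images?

Look at the treated suspensions as well as the controls before you trust your preparation. Take about three disks of each, sonicate them, and check for floating clumps and material left on the disks.

Why both? In this strain, xylitol can toughen a biofilm within four hours. Your controls fall into singles and pairs, while treated cells stay in aggregates where you cannot measure them individually. This is a regulated response that requires *irvA*. The lectin GbpC probably ties cells to existing glucans, although new matrix might be responsible instead.

If you see poor dispersal, try longer sonication first. One workable recipe is twelve cycles, ten seconds on and ten off, at 100% amplitude in an ice-cold cup horn, with the disk in 750 µl of phosphate-buffered saline. Its effects on recovery, viability and fluorescence aren't established, so work upward gradually, imaging and plating both groups as you go.

Then give every disk the shortest routine that disperses the toughest group without costing viability. If you can't find one, image the biofilms intact.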